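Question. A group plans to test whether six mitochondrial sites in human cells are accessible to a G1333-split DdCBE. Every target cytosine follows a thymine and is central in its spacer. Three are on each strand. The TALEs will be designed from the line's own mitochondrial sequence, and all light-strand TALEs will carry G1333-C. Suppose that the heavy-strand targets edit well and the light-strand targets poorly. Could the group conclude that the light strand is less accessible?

Model answer. Sequence variants that spoil TALE binding would be a natural concern, but the arms are designed against this line's own genome.

The weakness is that a two-part enzyme is held in one fixed orientation while targets on opposite strands are compared. An editor can bring its own strand bias to such a comparison, probably through the angle at which its joined halves meet the DNA. A property of the tool then looks like a property of the genome.

In mouse cells, a central cytosine is edited better when G1333-C is on the TALE recognizing the opposite strand. If this carries over to human cells, as is reasonable to suspect, the design favours all three heavy-strand targets and handicaps the others. It could produce the whole pattern with no difference in accessibility, so the conclusion is unsupported.

The group should rebuild the light-strand editors with G1333-C on the heavy-strand TALE and G1333-N on the light-strand TALE. Ideally it should test both orientations at all six sites, sequencing sorted cells after a week. If orientation is responsible, swapping should raise editing at the light-strand targets and lower it at the rest. For editors kept for later work, any excess off-target editing is worth tackling with a 3′ ribozyme, T2A linkage or both, verifying precision and yield in the human line.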